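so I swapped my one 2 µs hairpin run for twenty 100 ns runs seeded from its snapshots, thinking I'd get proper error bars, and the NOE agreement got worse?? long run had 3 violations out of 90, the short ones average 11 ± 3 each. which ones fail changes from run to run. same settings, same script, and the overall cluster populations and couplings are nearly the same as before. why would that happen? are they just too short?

Most likely it's the order of averaging. Each run is too short to satisfy all the NOEs alone, but together they're probably fine. NOE distances average as r⁻⁶, so occasional close contacts can satisfy a restraint. Your long run visits all those states, while each short run misses a different few. That fits both the changing violations and the unchanged overall populations.

Concatenate all twenty and run your script once. Equivalently, average r⁻⁶ over every frame before converting to distances. As a control, chop the original into twenty 100 ns blocks and score each, which should also give something near 11.

- If the pooled count drops to about 3, nothing got worse, and that's the number to report.
- If it stays high, plot the offending distances in the long run. Look for rare close approaches that the short runs missed, since agreement resting on one brief visit was never well converged.

For error bars, resample the twenty whole runs with replacement about 1,000 times, recalculating the pooled distances and violation count each time. Your current ± 3 only describes scatter between 100 ns windows.

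The bootstrap will still be somewhat optimistic because all the seeds share one parent. To test convergence, add two or three independently started 1 to 2 µs runs, or use replica exchange if folding transitions are rare.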